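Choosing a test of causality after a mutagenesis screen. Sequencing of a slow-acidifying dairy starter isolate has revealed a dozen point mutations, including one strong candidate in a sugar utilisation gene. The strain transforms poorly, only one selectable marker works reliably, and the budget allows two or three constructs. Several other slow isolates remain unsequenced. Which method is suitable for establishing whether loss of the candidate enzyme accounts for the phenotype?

Complementation is the most suitable test, as it needs only one marker and a few transformants. Clone the wild-type gene with its native promoter into a low-copy shuttle vector, and compare the complemented mutant with both mutant and parent carrying empty vector. Restored acidification and enzyme activity, with the other mutations still present, would show that loss of the enzyme accounts for the phenotype.

Build and verify the plasmid in an easier host, then electroporate clean, salt-free DNA into glycine-weakened cells. Follow pH in milk for three independent transformants from matched inocula. Check plasmid retention at the end so that you can omit the antibiotic, which may itself slow acidification.

Before cloning, Sanger sequence the candidate in the other slow isolates, since different damaging alleles would be strong, cheap supporting evidence. Also test whether a sugar that bypasses the enzyme, usually glucose, restores acidification, provided the parent uses it well. In Lactococcus, confirm that the lactose and proteinase plasmids are still present.

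If rescue is partial or absent, spend the second construct on the gene plus its downstream operon partners to address polarity. Reserve the third for repairing the chromosomal mutation with a temperature-sensitive vector, which is slower but avoids dosage problems. Should transformation fail altogether, select fast-growing revertants on the relevant sugar and check whether they have restored the gene.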